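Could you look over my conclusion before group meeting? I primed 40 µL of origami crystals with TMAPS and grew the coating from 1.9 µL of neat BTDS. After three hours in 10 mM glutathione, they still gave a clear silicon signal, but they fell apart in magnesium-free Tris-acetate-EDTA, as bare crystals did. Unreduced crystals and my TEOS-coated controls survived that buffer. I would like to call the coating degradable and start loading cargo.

A hasty verdict would blame the leftover silicon on an uncleavable network and reject a working coating. That problem arises when TEOS shares the reaction with bulky BTDS, where even a minor amount can make the shell resist glutathione. You grew yours from BTDS alone, so your reading stands. Reduction can end protection without removing all the silica.

Keep the recipe, report the coating as degradable, and load your cargo. Since outcomes vary among labs, repeat the same reduced and unreduced buffer challenge on the first loaded batch.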